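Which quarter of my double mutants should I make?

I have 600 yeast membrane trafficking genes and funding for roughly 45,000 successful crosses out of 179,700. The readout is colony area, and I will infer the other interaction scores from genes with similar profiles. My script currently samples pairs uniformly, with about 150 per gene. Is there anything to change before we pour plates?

I would spend that budget crossing a random panel against all 600 genes.

Two profiles can be compared only at partners measured for both. Scattering provides about Nf² such partners, where N is gene count and f is coverage. You would get about 38, and balancing crosses per gene does not raise that average. This thin overlap is the likely reason scattering can lose once half the map is missing.

A panel of m genes costs m(N − m) + m(m − 1)/2 crosses. You can afford 77, doubling the overlap, and still measure 1,500 random nonpanel pairs for testing.

Afterward, rank neighbors by Euclidean distance corrected for overlap size. For each pair A–B, take A's scores with B's five closest available neighbors, the reverse five, and 25 scores between the two neighbor sets. Fit a linear regression on those 35 values.

Labs disagree about the benefit, and genes unlike any panel member may fare badly. Check how predictions correlate with your test scores, which must never enter the distances or features.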